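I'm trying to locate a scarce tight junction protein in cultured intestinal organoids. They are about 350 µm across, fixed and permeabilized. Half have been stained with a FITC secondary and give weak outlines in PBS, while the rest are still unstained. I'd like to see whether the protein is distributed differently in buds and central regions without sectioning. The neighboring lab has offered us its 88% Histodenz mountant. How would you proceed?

I would pass on that mountant for the stained half. Histodenz is iohexol, which makes xanthene fluorophores like FITC dimmer, and the more you add, the more you lose.

Make OPTIClear instead. It contains, by weight per volume, 20% N-methylglucamine, 25% 2,2'-thiodiethanol and only 32% iohexol, titrated to pH 7-8 with HCl. The first two ingredients make up the refractive index, so you get transparency with a smaller, though real, loss of light. Give washed organoids around six hours at 37 °C, gently mixing in three or more times their volume. Image them straight away in that solution and return them to PBS afterward.

For the unstained half, consider Alexa Fluor 647, which is not a xanthene and avoids much autofluorescence.

The benefit in organoids is not well established, so try a few in each medium. Record the same outer junctions before and after immersion with unchanged settings, subtract background, and divide after by before. Take the medium that retains most signal while still showing the far side.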